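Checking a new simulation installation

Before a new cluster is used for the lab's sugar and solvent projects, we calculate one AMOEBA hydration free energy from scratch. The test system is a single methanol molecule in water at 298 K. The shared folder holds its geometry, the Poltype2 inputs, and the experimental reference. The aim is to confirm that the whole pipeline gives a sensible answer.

1. Identify the solute first. Dilute glucose and its 1→4-linked oligomers need full oxygen quadrupoles, because scaling errors accumulate across their many hydroxyls. Methanol is a small alcohol, for which the scaling was designed.
2. Keep the usual hydroxyl oxygen quadrupole factor of 0.7, or 0.6 if your workflow specifies it. Dropping it risks overly favorable hydration.
3. Compare the final and unscaled parameters, because the factor must be applied exactly once.
4. Run the normal calculation three times, so you can judge agreement with experiment against the replicate spread.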